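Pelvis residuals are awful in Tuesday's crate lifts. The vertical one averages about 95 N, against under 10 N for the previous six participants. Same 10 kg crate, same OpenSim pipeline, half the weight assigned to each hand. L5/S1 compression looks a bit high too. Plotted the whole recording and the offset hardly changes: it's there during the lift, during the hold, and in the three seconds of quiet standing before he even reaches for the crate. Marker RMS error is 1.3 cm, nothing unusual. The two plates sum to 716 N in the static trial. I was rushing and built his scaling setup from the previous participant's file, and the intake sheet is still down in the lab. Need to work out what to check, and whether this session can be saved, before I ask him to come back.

My best bet is that I left the previous participant's mass in the scaling setup, in which case the session can be saved. The plates give 716 N, or 73.0 kg, so I don't need the intake sheet. A 95 N residual means the model is about 9.7 kg out, and the high compression suggests it's too heavy, at around 83 kg. The match to the crate's 98 N is probably a coincidence, since a hand load error would change between standing and holding.

I'll check the mass in the setup file and sum the segment masses in the scaled model. About 83 kg with an upward residual would settle it, as would about 63 kg with a downward one. Then I'll rescale from the generic model at 73.0 kg, confirming that the static trial, time range and any manual scale factors are his. Inverse kinematics and everything downstream need rerunning, including any muscle strengths scaled by mass. I shouldn't let RRA absorb the error or just multiply compression by the mass ratio, because the crate's contribution doesn't scale.

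If the model already weighs 73 kg, the next suspect is the force data in the lifting trials. The plates should sum to about 716 N in quiet standing and 814 N in the hold. If both are off by the same amount, I probably have a zeroing error, which I can subtract plate by plate using unloaded frames before recalculating centre of pressure. If both are right, I'll check that the external loads file points to his data and the correct columns. Should the plate data prove unrecoverable, I can still calculate L5/S1 loads top-down from the markers and crate mass, doing the same for everyone.

There's no reason to ask him back now. I expect the residual to fall to around 10 N, and I'll add an automatic comparison of model weight with static plate force so this gets caught next time.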